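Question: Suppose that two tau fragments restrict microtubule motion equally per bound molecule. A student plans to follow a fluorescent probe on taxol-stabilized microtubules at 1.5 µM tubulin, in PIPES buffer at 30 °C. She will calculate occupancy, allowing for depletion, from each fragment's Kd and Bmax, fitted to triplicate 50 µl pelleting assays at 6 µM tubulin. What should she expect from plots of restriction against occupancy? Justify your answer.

Model answer: Her vertical axis is observed, whereas her horizontal axis is projected from a different polymer concentration. Binding parameters for a lattice are often only apparent constants. They describe the experiment that produced them, with no guarantee elsewhere, and related proteins needn't depart from them equally.

Her initial slopes should therefore agree if both sets of parameters survive fourfold dilution, but she can't assume so. On actin, a myosin-binding protein C fragment can reach only about half its predicted occupancy after a similar dilution, while a longer one conforms. That behavior is sparsely documented and unexplained, so for tau it is only grounds for suspicion. If one tau fragment did likewise, its slope would be halved, and she would report a functional difference between equivalent molecules. Allowing for depletion wouldn't protect her, because that calculation still takes Kd and Bmax as fixed.

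She should measure binding of both fragments at 1.5 µM tubulin, with the probe, taxol, buffer and temperature used for fluorescence. Raising the volume to 200 µl keeps the same amount of polymer in each tube. She should cover the full titration, retain the depletion correction, and overlay the predictions to see whether either fails. Plotted against these measured occupancies, the two responses should have the same initial slope.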